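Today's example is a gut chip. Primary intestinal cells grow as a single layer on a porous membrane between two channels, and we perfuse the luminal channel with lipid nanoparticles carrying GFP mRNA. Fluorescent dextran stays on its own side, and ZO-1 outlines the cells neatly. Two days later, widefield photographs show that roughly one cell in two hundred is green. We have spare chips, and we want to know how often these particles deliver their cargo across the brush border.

A quick answer of 0.5% would credit every green cell to the polarized epithelium, when possibly none belongs to it. Primary cultures can carry unpolarized cells on top of the sheet. These meet the dose first and may display receptors normally hidden on the basolateral side. Dextran and ZO-1 look fine because the sheet underneath is sealed. A photograph merges both populations, and focusing on the highest cells favors the wrong one.

So fix the cells on their membrane, stain nuclei, ZO-1 and E-cadherin, and use a spacer if you remount them. Choose fields beforehand. Take confocal stacks from the membrane to above the highest cell, in steps of 1 µm or less. With GFP hidden, trace the monolayer, judging height locally because membranes ripple.

Now comes the step that matters most. Open every green cell in XZ and YZ. If its nucleus lies among its neighbors' and it shares their junctional belt, it is integrated. If it sits above the belt with cells beneath it, it is overlying. List doubtful cells, and those at edges or gaps, separately.

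Your percentage is 100 × integrated positives / all integrated cells. Report overlying cells alongside it, recalculate with the doubtful ones included, and compare with the all-cell figure. About 100 integrated positives give ±20% relative precision. With none among N cells, the 95% upper limit is roughly 300/N percent. Dose unpolarized cells too, to confirm that the particles work.

Can we dismiss the cells on top? Not yet, because epithelia can expel cells that took up something within the sheet. Compare overlying cell numbers in dosed and undosed chips, fix some earlier, and search luminal washes for green cells. Positives appearing first within the sheet and later above it suggest extrusion, so your integrated count would understate entry. Evidence for the artifact is qualitative and comes from one virus in tonsil cultures. Your particles may truly enter apically, and these checks let you find out.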